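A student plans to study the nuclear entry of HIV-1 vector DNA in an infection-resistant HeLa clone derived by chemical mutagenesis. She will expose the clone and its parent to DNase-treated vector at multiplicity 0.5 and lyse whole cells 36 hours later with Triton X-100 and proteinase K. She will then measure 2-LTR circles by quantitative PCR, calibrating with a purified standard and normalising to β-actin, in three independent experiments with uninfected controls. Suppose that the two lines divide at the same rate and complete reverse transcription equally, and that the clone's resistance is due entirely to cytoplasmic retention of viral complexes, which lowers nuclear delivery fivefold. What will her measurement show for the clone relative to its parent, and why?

The clone should show roughly one fifth as many 2-LTR circles per β-actin copy as its parent.

These circles form when the cell's non-homologous end-joining machinery ligates the two ends of linear viral DNA in the nucleus. Only a small fraction of nuclear viral DNA takes this route, but with that fraction unchanged, fivefold less delivery gives about fivefold fewer circles.

It might seem that lysing whole cells would hide the difference, because DNA retained in the cytoplasm also enters the sample. However, the PCR spans the joined LTR ends, a junction absent from both linear viral DNA and ordinary carried-over vector plasmid. The circle itself records arrival in the nucleus, so fractionation is unnecessary.

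Equal reverse transcription means that both lines start with the same amount of viral DNA, and equal division rates mean that the non-replicating circles are diluted equally over 36 hours. Normalising to β-actin corrects for cell input. She should therefore obtain a clone-to-parent ratio near 0.2, reflecting the reduced nuclear delivery.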